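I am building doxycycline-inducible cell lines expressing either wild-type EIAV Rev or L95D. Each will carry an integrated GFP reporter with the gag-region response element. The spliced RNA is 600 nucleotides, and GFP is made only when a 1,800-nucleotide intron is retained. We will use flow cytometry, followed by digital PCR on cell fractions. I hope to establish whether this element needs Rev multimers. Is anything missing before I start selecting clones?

The unmodified L95D line is what I would change first. That protein is defective in nuclear localization as well as self-association, so its cells could stay dark whether or not your RNA needs multimers.

Insert an SV40 nuclear localization signal just before its stop codon, and ideally make a matching wild-type fusion. Localization recovers only partly, which leaves small losses hard to interpret. E109K is the alternative: it localizes normally and makes a defect easier to attribute, although its residual self-association can conceal dependence.

Before selecting clones, verify localization by immunofluorescence and reduced self-association by proximity ligation. Check that the mutant remains active on a short Rev-dependent transcript and is impaired on a long one, since existing evidence comes mostly from overexpression.

Then titrate doxycycline and measure cytoplasmic, nuclear and total RNA against wild-type and no-Rev cells. A deficit well beyond the short control's supports dependence. Attach that conclusion to your 2,400-nucleotide RNA, intron included. The same element in a shorter transcript may tolerate poor multimerization.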